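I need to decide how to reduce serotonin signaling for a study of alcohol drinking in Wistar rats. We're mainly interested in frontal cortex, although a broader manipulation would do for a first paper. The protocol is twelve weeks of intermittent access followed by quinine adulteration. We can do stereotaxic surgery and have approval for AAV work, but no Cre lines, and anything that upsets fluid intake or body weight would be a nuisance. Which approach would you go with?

I'd use an AAV expressing shRNA against Tph2 in the dorsal raphe. It needs no Cre line, because Tph2 is specific to serotonin neurons, and the knockdown should last through your whole protocol. It will be partial and extend beyond frontal cortex.

Use a validated hairpin with a fluorescent reporter and a scrambled control. Start with about 0.5 to 1 µl at titers in the low 10^12 genomes per ml, angling the approach to avoid the sinus, and allow four weeks before alcohol access. Pilot it first, checking frontal serotonin by HPLC and raphe cell health, since excess shRNA can be toxic. Track weight and water intake too, as any broad serotonin reduction could shift them.

Plan on 14 to 16 rats per group because Wistar drinking varies widely, and confirm depletion again at the end. Include quinine in water to rule out altered taste sensitivity.

If frontal specificity becomes essential, or the pilot upsets intake, combine retrograde AAV-Cre in cortex with a Cre-dependent Tph2 knockdown in the raphe, checking retrograde uptake first. Local 5,7-DHT is cheaper, but frontal serotonin can recover partly or even fully in about three months, so it is best given after drinking is established to test quinine resistance alone. If you give it earlier, verify depletion in separate lesioned and sham rats taken during the drinking weeks that matter most. I'd skip PCPA and tryptophan depletion, which both disturb weight and intake when used chronically.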